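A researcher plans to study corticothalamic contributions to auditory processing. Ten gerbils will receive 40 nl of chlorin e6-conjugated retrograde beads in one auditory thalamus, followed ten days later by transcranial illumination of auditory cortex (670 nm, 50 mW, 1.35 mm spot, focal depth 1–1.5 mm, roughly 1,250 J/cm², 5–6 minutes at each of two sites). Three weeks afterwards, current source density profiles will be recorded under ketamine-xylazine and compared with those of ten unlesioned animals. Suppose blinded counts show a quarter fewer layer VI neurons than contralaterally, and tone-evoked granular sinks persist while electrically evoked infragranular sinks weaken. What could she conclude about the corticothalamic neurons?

Let's follow the beads first. They travel from thalamic terminals back to cell bodies, where illuminated chlorin makes short-range singlet oxygen. Labelled cells in deep structures receive little light, and neighbouring cortical cells lack sensitiser, so killing should concentrate in corticothalamic neurons, mainly in layer VI, with perhaps some in layer V.

Could the light itself injure cortex? We have 50 mW over about 1.4 mm², or 3.5 W/cm². The total dose sounds large, but 670 nm light is weakly absorbed and widely scattered, and conduction and blood flow remove heat throughout those minutes. We would estimate warming of roughly a degree to a few degrees, whereas lasting injury over this time needs temperatures around 43°C or higher. Direct damage should also hit the upper layers hardest. Deep cell loss with surviving granular sinks fits that poorly, and transient effects will be gone after three weeks. A light-only group would confirm this, but heating is an unlikely explanation.

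Finally, we follow the current. A sink reflects net inward current in local membranes. Killing these neurons removes their dendrites and intracortical collaterals along with their thalamic projection, and any of those losses could weaken it.

She can reasonably conclude that layer VI corticothalamic neurons contribute to electrically evoked infragranular activity under this anaesthesia, while tone-driven input to the granular layer survives their partial loss. That assigns a role to the neurons, without establishing whether they act locally or through the thalamic loop.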